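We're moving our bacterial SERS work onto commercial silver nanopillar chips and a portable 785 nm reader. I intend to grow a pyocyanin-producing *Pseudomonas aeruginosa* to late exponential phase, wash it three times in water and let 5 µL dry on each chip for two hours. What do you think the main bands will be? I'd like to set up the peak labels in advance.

The part of your method that bears on this is the two hours in air. A wash can only clean the outside of a cell, and if the cell subsequently loses its integrity, the sensor meets the inside as well. Even a compound known as a secreted product may be present there when you harvest.

Drying kills most *P. aeruginosa* cells with or without silver, so changing to chips doesn't remove that step. Pyocyanin could reach the pillars, and preset purine labels would then misidentify your strongest contributor.

With silver colloid, drying apparently releases enough pyocyanin to dominate washed late exponential cells of one strain. It is insignificant earlier, and also in stationary phase, when the broth is most obviously coloured. I suspect that you may see it too, but adsorption on your chips and timing in your strain need testing.

Before fixing any labels, record pyocyanin and nucleobase standards on those chips. Compare their whole patterns with cells harvested at about 3, 6 and 24 hours and adjusted to one density, in triplicate on three days. Include a blank chip, sterile medium and the filtered final wash, which should reveal whether any pigment-like bands are simply background or carry-over.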